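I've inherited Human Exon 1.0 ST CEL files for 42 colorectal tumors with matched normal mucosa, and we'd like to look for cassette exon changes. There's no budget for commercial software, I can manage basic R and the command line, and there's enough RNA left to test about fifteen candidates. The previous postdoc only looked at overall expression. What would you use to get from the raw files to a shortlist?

I'd use Affymetrix Power Tools and limma, both free. With the HuEx library files, run apt-probeset-summarize for RMA at core probeset and gene levels, plus DABG detection calls. Avoid pairing PLIER exon values with IterPLIER gene values, which can make expression changes look like splicing. Check PCA for outliers and swaps.

Keep genes expressed in both tissues and probesets detected (p < 0.05) in at least half of either group, dropping cross-hybridizers. Fit patient plus tissue in limma, then run diffSplice. FIRMA in aroma.affymetrix is better for events confined to a few tumors.

Shortlist annotated internal cassettes with FDR below 0.05, an absolute log2 splicing index above 0.5, and gene changes under twofold. Plot each before designing primers in the flanking exons.

Check smooth muscle markers such as DES and MYH11, because differing muscle content mimics tumor splicing. Reserve one of your fifteen assays for a known event, such as CD44.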